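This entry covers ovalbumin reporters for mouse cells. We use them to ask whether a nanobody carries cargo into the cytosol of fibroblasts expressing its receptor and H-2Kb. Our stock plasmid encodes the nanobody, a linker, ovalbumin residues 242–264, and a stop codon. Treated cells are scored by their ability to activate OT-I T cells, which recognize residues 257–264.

An epitope that ends a fusion can load surface MHC-I from outside, activating T cells without any delivery.

1. Extend the stock insert to about residue 280. Native downstream sequence blocks external loading and makes proteasomal cleavage necessary.
2. Compare tails of 7, 13, and 16 residues. Shorter ones may never be processed, and these lengths come from one human HLA system.
3. Incubate cells with 0.2–1 µM fusion at 4 °C for 3 hours or 37 °C for 18 hours. Choose the strongest warm-only activator, since cold activity indicates surface loading.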